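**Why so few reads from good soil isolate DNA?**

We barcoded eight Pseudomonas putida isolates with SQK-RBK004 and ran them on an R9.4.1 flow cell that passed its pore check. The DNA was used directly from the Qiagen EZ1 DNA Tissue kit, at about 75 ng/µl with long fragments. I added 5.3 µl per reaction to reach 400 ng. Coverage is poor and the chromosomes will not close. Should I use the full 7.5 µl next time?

**Best answer:** Try less extract. Your first suspect should be the EZ1 elution buffer, which has been reported to inhibit rapid libraries at more than 2 µl per reaction. Sodium azide may be responsible. Concentration and fragment length cannot reveal this, and going to 7.5 µl would expose the transposase to even more buffer.

Mix 2 µl of each extract with 5.5 µl of nuclease-free water. You will have about 150 ng, well under the official target, but bacterial chromosomes can close from around 125 ng. Dilution alone may therefore be all you need. Save cleanup for extracts that deliver far less than that in 2 µl. For those, use 1× AMPure beads, elute in about 20 µl of water, and measure again before recalculating.

I cannot be certain of the diagnosis, as the limit was stated without data behind it. You can test it by barcoding one isolate at 1, 2 and 5.3 µl beside a bead-cleaned aliquot. Aim for at least 50× per isolate, and try another assembler if Flye still leaves gaps.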